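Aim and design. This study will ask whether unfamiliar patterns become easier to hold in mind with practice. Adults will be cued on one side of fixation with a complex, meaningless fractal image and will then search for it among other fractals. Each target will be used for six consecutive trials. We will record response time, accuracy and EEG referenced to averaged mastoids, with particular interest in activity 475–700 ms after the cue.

**Rationale.** This interval is usually scored as the late positive component (LPC), with greater positivity taken to mean greater load or anticipated effort. That reading depends on the stimulus. In adults, repeating a Landolt C target produces the usual LPC decline. Repeating a photographed object produces a generally negative voltage that rises, while response times, errors and contralateral delay activity (CDA) fall. Since scalp recordings sum overlapping sources, a rise can reflect either less negativity or more positivity. Complex meaningless images lie outside both established cases, so we will presume neither pattern.

**Procedure.**

1. We will correct cue-locked epochs to a 200 ms pre-cue baseline and bin them as presentations 1, 2, 3–4 and 5–6.
2. Before assigning a component name, we will examine polarity at Fz, Cz and Pz and scalp maps of the fractal response, recording whether it resembles the usual LPC.
3. We will extract mean amplitudes for the N2 (200–250 ms, Cz), N400 (350–450 ms) and late interval (475–700 ms, Cz), and test each for change in either direction. With photographs the N400 is most negative at first presentation, and a pooled window would blend any similar effect into our late measure.
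4. We will quantify visual working memory storage as CDA, the contralateral minus ipsilateral difference at PO7/8 and P7/8 from 300 to 1000 ms.
5. We will analyse CDA, response time and accuracy over the same bins as our primary outcomes.

**Decision rule.** The late effect will be reported as a voltage change, with its sign, direction and distribution. If practice eases the task, we expect faster, more accurate responses and a smaller CDA. On that result we will conclude that the fractals demand less working memory with repetition, whichever way the late voltage moves.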